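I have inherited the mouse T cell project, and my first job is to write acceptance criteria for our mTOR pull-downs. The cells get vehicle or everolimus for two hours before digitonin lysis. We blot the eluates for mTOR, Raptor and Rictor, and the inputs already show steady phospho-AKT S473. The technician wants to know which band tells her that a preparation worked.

I will have her judge capture by the mTOR band. Requiring steady Rictor could discard good preparations, because brief everolimus can reduce both partners while sparing phospho-AKT. Phosphorylation inside cells does not tell me which associations survive detergent. Each partner is therefore an outcome, which I will divide by precipitated mTOR and then by the matching vehicle ratio. Values below one mean reduced recoverable association. The evidence comes mainly from fibroblasts, so I will check our T cells with four matched replicates and a reciprocal pull-down.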